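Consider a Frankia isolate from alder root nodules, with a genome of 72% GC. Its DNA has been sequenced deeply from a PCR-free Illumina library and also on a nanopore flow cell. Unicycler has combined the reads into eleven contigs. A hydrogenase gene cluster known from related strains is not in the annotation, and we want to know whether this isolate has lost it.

Extreme GC can leave stretches barely represented in Illumina data, even deep PCR-free data. Unicycler builds its graph from those reads, using long reads mainly to untangle it. Whole clusters can therefore vanish, sometimes taking over a tenth of the genome.

It follows that absence needs evidence independent of that graph. Assemble the long reads alone, polish with short reads where needed, and align both assemblies as nucleotides. Accept loss only if the long-read assembly and raw reads agree.

Laboratories report mixed results, including near-complete hybrids at 30–68% GC, so test your own isolate.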